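How can a sensible filter remove the very thing being sought? In single-cell PCR, it seems reasonable to reject vessel-lining cells that contain a smooth muscle transcript. In mouse aorta, however, all the lining cells can carry traces of it, for reasons unresolved, and the filter leaves none.

In fruit flies, mutants made by excising a transposon are commonly recognised by an altered PCR product. A line can give a normal band and yet lack detectable protein, possibly through a small regulatory change elsewhere, and so be thrown away.

Both rules assume that every true case resembles the familiar ones, and both act before other evidence is heard.

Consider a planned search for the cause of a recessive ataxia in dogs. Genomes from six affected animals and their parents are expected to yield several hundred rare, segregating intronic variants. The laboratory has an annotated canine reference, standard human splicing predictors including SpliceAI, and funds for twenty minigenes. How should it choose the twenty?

A required prediction score would stand where the marker and the band stood. In humans, branchpoint variants can score modestly or zero in SpliceAI, beyond the reach of a reduced cutoff. Dogs splice by the same basic machinery, so we should suspect, without assuming, that the causal allele could be discarded in this way.

Select branchpoint candidates separately, by overlap with canine maps where available. Otherwise, search for the branchpoint consensus 15–40 nucleotides upstream of acceptors, an unvalidated fallback borrowed from human positions. Keep changes affecting the branchpoint or the two preceding bases, and also flag new acceptor dinucleotides between it and the natural acceptor. Reserve several minigenes for each class alongside the high scorers, deliberately including variants that SpliceAI would reject. Missplicing among those would show that the blind spot extends to dogs.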